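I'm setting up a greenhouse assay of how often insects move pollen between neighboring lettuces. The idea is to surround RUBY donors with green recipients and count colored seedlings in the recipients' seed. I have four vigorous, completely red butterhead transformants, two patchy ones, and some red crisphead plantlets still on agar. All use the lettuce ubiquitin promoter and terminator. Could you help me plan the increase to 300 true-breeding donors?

I would change the cassette first. Completely red lettuce with yours can thrive and shed yellow pollen while setting just 0–50 selfed seeds. Such plants accept wild-type pollen but fail as fathers, which points to male sterility. That would stall your increase and could make pollen movement look absent.

1. Rebuild RUBY with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. This weaker cassette gives pink transformants that usually set seed. Avoid 35S, which lettuce often silences. Raise at least twice the lines you need.

2. Preserve your present lines meanwhile. Sow wild type at intervals so that flowering overlaps. Beginning with the first open heads, wipe its pollen onto the red plants' stigmas, tag them, and harvest about two weeks later. Allow untagged heads to self.

3. Keep the patchy plants, which usually seed. Don't depend on the red crispheads, which may die after transplanting.

4. Count filled seed before reserving benches. Even crossing will probably give only tens of offspring per deep red line.

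5. Find single-locus lines. With k unlinked insertions, the colored share is 1 − (1/2)^k after crossing and 1 − (1/4)^k after selfing. About 40–50 cross progeny separate one locus from two. Include pink seedlings as carriers, note patchy ones separately, and genotype greens if there are too many.

6. Self the new single-locus lines, expecting roughly one red to two pink to one green. Confirm candidate homozygotes by checking that their progeny are all colored. With the strong cassette, you may only ever have hemizygotes.

7. Before multiplying a donor line, put its pollen on wild type by hand and confirm that colored offspring appear. The evidence on fertility covers few plants and cultivars, and your assay depends on that pollen working.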